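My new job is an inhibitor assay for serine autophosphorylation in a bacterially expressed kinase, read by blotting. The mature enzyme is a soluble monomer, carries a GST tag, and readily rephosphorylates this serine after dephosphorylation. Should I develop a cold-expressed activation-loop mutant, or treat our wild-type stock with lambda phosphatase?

Erasing a mark in order to watch it return reminds me of DYRK1A. That approach fails when the mark can only be made at a passing stage of folding. Stripped DYRK1A doesn't regain p-Ser97, and cold-expressed wild type doesn't gain it either, probably for want of an earlier tyrosine phosphorylation. It takes Y319E or Y319D, expressed at about 6 °C.

My kinase, though, puts the phosphate back when fully folded. There is no lost stage to recapture, so a mutant would buy me nothing. I'll dephosphorylate the wild-type stock, wash away the phosphatase, add compounds and ATP, and compare the signals with the usual vehicle and no-ATP controls.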